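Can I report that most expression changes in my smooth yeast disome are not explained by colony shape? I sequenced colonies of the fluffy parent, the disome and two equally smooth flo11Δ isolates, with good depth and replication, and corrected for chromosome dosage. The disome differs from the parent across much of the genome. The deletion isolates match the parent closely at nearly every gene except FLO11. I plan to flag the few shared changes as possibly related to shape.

Yes, go ahead with that interpretation. A flo11Δ control misleads when the deletion sets off a broad response of its own, including repression of upstream regulators, which a disome with low FLO11 can share. You would then need a smooth mutant that preserves FLO11 expression, such as cis3Δ.

Your deletion barely changes other genes, so it already shows that smoothness does little to bulk expression under your conditions. Flag shared changes of similar size as candidate shape effects, and attribute the remainder to other effects of the disome's genotype.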